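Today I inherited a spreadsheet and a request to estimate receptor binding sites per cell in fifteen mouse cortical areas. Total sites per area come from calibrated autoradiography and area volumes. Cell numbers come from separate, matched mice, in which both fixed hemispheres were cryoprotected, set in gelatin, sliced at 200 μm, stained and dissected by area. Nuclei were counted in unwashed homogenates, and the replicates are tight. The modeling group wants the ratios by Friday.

The cell counts all come from sliced, finely dissected tissue, and no hemisphere was kept whole. My denominators could therefore be 25-30% low. Such processing can lose nuclei without washes or visible debris, and tight replicates say nothing about material that never reached the tube. The autoradiography did not involve this dissection, so I cannot expect the error to cancel. Straight division could overstate sites per cell by about 40%.

For Friday I will have to borrow a factor. Mouse cortex prepared in this way, at this thickness and with about this many areas, calls for roughly 1.4. I will multiply each raw cell count by 1.4, average across mice, and divide each area's sites by its corrected mean.

The basis for 1.4 is slim, so I will repeat the calculation with 1.25 and 1.6 as a minimum allowance. That puts the ratios at about 0.71 of their uncorrected values, with a range of at least 0.63-0.80. The modelers will get the raw counts too, with the ratios labeled as estimates using a borrowed factor.

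To replace that factor, I will request a few more matched mice. From each, I will count one cortex dissected whole and put the opposite hemisphere through the original workflow, keeping outer borders and white matter treatment identical. I will pool fragments by area, homogenize each pool in 500 μl with DAPI and sample from the homogenizer itself. Each animal's F is its intact total divided by its regional sum, and its areas get multiplied by that F before averaging.

I will then report the factors, see whether they agree among animals, and compare the intact totals with independent counts of identically defined cortex. Corrected sums matching intact totals would merely confirm my arithmetic.

All this assumes symmetric hemispheres and the same fractional loss in every area and cell type. The ranking of areas will stay put, and any selective loss will remain in the ratios.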